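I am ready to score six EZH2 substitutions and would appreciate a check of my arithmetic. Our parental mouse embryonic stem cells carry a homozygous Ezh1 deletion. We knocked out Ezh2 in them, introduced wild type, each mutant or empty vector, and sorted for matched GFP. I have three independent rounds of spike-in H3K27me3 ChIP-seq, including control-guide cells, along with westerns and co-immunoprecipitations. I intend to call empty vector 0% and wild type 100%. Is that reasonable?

Yes, use empty vector as your zero. That choice causes trouble when EZH1 protein rises after EZH2 loss and drops again on rescue, because unrescued cells can then have background methylation that the mutant lines lack. Such cells need a catalytically dead rescue as the baseline. Your parental line has no Ezh1, so this compensation cannot occur, and the arms you already have are sufficient.

1. Check your westerns for loss of endogenous EZH2 in the empty-vector cells and for similar, near-endogenous amounts of each introduced protein.
2. Review the co-immunoprecipitations to see whether each mutant joins PRC2. Mark any that are scarce or assemble poorly, since their scores will reflect more than catalysis.
3. Define one set of target regions from the control-guide cells and keep it fixed for every sample.
4. Sum the spike-in-normalized H3K27me3 signal over those regions, and call that total S.
5. Confirm that wild-type rescue brings S close to the control-guide value. Empty vector should sit near the assay background, as both enzymes are gone.
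6. Within each round, calculate activity (%) = 100 × (S_mutant − S_empty)/(S_WT − S_empty).
7. Report the three values for each mutant with their mean and spread, next to the expression and assembly results.

The subtraction works because the signal left in your empty-vector sample, such as nonspecific antibody recovery, should be present in the rescued samples too. Removing it leaves the methylation supplied by the introduced protein.

When you write this up, describe the scores as activity in cells. A mutant near zero could have an intact active site and fail to engage nucleosomes, so any claim about why it fails would need a biochemical assay.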